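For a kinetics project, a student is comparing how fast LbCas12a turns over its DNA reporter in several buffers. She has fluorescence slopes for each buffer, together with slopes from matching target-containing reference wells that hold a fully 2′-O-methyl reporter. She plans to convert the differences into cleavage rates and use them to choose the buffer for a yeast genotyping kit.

Rerun the references with a reporter made entirely of locked nucleic acid (LNA) before ranking buffers. The reason follows from what each slope contains.

Let d be drift, a the fluorescence gained per unit of reporter cut, and v the DNA cleavage rate. The assay slope is d + av. A similarly labeled reference cut at rate u has slope d + au. Their difference, divided by a, is v − u, which equals v only if u is zero.

Activated LbCas12a cuts strands bearing 2′-O-methyl or phosphorothioate throughout, so those references brighten and the calculated rates come out low. If u varies with buffer, the ranking could change too. Partial LNA reduces u or relocates the cuts, whereas full substitution can make u undetectable.

That protection is thinly documented and reports conflict, so check each buffer. At 37 °C, use 50 nM enzyme, 50 nM guide and 200 nM reporter, with and without 20 nM target. The two LNA traces should coincide beyond the assay's duration while the DNA traces diverge sharply. Confirm that a denaturing gel time course shows no fragments.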